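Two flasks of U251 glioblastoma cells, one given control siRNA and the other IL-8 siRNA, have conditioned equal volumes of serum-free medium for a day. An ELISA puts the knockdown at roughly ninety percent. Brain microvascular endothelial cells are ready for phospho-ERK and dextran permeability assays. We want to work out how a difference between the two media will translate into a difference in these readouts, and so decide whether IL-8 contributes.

Silencing changes a concentration, whereas the assay measures a response. As an illustrative model, let the fractional response be R = C/(C + EC50), where C is ligand concentration and EC50 gives half-maximal activation.

Write x = C/EC50 for neat control medium, f for the fraction left after silencing, and D for the dilution factor. Then:

R(control) = x/(x + D)

R(knockdown) = fx/(fx + D)

Whenever fx greatly exceeds D, both approach one. Taking x = 100 and f = 0.1, neat media give 99% and 91%, a gap easily lost in noise. Setting D = 20 gives 83% and 33%. At very large D, both approach zero. The informative comparison therefore lies at an intermediate dilution. Real media also contain Gro-α and VEGF, which may hide the loss further, so the right dilution must be measured.

1. Establish f by ELISA for several independent siRNAs.
2. Map the control response at D = 1, 5, 20, 50 and 100, continuing until it declines. Add knockdown medium if available.
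3. For each readout, fix D before replication, with the control slightly beneath its plateau and far above baseline. Keep D = 1 if that is already submaximal.
4. Apply the same D to both media. Begin near 20 for this pairing, combining 50 µL with 950 µL serum-free medium per well of a 12-well plate, scaled for inserts. Exchange all starvation medium for the warmed mixture.
5. Because the responses are brief, collect phospho-ERK lysates at 5 minutes and measure 40 kDa FITC-dextran passage (1 mg/mL) at about one hour.
6. Test rescue with recombinant IL-8 restored to the diluted control concentration. Compare antibody neutralisation and a 45-minute pretreatment with 200 nM SB225002. A larger effect from CXCR2 blockade suggests residual or alternative ligand.

Since the gap depends on D, report D and any neat comparison. A gap after dilution demonstrates a contribution there, without establishing necessity in neat medium or a tumour.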